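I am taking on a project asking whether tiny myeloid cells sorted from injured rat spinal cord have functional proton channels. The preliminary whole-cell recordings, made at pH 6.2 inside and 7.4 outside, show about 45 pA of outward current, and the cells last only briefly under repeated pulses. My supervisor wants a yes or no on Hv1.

Leak would distort such small tails, so I won't require Nernstian reversal. I will ramp from −60 to +150 mV over two seconds, subtract each sweep's own line fitted from −60 to −30 mV, and read near +145 mV. My evidence for Hv1 will be current that shrinks reversibly and activates later along the ramp as I acidify the bath, plus substantial block by 200 µM ClGBI, applied last. These settings come from mouse tumor cells, so I must first check that the fitted stretch is straight and below threshold here.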